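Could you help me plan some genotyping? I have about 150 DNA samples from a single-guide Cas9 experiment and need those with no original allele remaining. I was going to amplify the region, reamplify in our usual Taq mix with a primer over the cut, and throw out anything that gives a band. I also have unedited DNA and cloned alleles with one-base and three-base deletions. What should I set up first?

Start with those cloned deletions. Both could amplify at 1.5 mM MgCl₂, so your plan risks throwing out fully edited samples. Hotter annealing cures this in some labs but not others, so check temperature and magnesium side by side.

First, amplify 400–500 bp around the cut from samples and controls. Set aside anything without a product, which could mean either failure or a large deletion.

Next, lay a 20-base inner primer along the protospacer, stopping immediately before the PAM or on its first base. The second option can exclude insertions beside the PAM. Match its Tm with a reverse primer 150–200 bp downstream.

Put wild type and both deletions through an annealing gradient in your usual mix, including Tm +4 °C. This may be sufficient at 16–30 cycles.

On the same day, prepare 25 µl reactions containing magnesium-free buffer (10 mM Tris pH 8.3, 50 mM KCl), 200 µM dNTPs, 0.2–0.5 U Taq and 0.5–1 ng control amplicon. Add MgCl₂ to 0.75, 0.8, 0.85, 0.9, 1.0, 1.2 or 1.5 mM. Keep template carryover and dNTPs fixed, because reducing dNTPs frees magnesium. After 1 minute at 95 °C, run 40–45 cycles of 15 seconds at 95 °C, 10 seconds near or above Tm, and 40 seconds at 72 °C.

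Choose the concentration just above wild-type dropout where wild type amplifies three times out of three and neither deletion does. Expect about 0.8–1.0 mM, where even 0.1 mM matters. If no setting holds reliably, try a mismatch-discriminating Taq in its own buffer. Then measure sensitivity with wild type diluted into mutant DNA, aiming for around 1%.

Finally, run everything under both standard and selective conditions beside wild-type controls. Candidates have a first-round product and a blank selective lane. Sequence them to identify in-frame alleles. You may miss edits that spare the five bases before the PAM.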